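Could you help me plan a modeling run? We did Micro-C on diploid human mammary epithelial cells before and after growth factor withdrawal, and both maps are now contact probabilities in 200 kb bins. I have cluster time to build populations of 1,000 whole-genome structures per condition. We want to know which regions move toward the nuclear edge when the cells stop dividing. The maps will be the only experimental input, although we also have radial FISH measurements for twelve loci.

The usual approach is to discard interchromosomal probabilities below about 1% as noise, which removes much of the information that places chromosomes. Each such contact is rare, but they are so numerous that together they arrange the nucleus. Without them, radial profiles distort and A/B segregation weakens. Fragmenting chromatin with MNase does not change this.

1. Set the final interchromosomal cutoff to about 0.002 in both conditions, separately from the intrachromosomal cutoff. This choice matters most, and even 0.008 omits too much. A contact of probability p belongs in about S × p of S structures, so you will retain contacts present in just two of your thousand. Being near that sampling limit is no reason to exclude them.

2. Introduce contacts in stages, starting with the most probable. Within each stage, alternate between assigning contacts to structures and optimizing coordinates until convergence.

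3. Repeat with independent seeds, and compare radial profiles and compartment segregation over the last stages. If changing the cutoff moves a profile more than changing the seed, it is still cutoff-dependent. Do not stop early because violations are low, since omitted contacts cannot be violated.

4. Keep your FISH measurements out of the fit and test the predicted positions against them. Sensible distances within chromosomes do not establish correct placement.

5. Check each library's interchromosomal yield. If it is poor, add lamin DamID and FISH restraints where you can, reserving some measurements for validation.

Support for 0.002 comes from idealized simulations of one fibroblast model, with lower values and ligation noise unexplored, so the FISH check matters. If your bin size, population size or modeling method differs from this recipe, recalibrate. Treat one population as truth, simulate its map, rebuild it three times at each of several cutoffs, and choose one that recovers the known radial profiles.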